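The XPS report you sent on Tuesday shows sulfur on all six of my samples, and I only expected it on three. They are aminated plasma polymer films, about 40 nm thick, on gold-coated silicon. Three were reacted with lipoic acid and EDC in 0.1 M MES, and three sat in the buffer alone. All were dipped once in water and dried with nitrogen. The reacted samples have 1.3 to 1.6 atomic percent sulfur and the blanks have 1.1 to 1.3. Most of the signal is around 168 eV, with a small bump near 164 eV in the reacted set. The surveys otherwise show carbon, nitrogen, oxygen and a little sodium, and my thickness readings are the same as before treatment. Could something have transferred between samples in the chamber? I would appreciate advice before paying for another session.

The unexpected sulfur is almost certainly retained MES buffer. Its sulfonate appears at 168 eV and pairs with protonated amines in your film, so one water dip will not remove it. The sodium also fits buffer residue. Chamber transfer is unlikely, since lipoic acid would appear near 164 eV on the blanks too.

The 164 eV bump suggests your coupling worked, although adsorbed lipoic acid looks the same. Before booking again:

1. Have the existing spectra fitted with two S 2p doublets, and compare only the 164 eV component. This may be all you need.

2. Wash the samples three times for ten minutes in 0.5 to 1 M NaCl to exchange out the MES, then thoroughly in water. Follow with ethanol to remove free lipoic acid, and recheck the thickness.

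3. Prepare a control with lipoic acid but no EDC, washed identically, and include an untreated film.

After washing, the 168 eV peak should largely disappear, while a 164 eV signal above the no-EDC control supports covalent attachment. If MES persists, try a brief pH 9 to 10 carbonate wash on a spare film, or avoid it by using lipoic acid NHS ester in phosphate buffer at pH 7.5 with some ethanol. Keep samples dark, as lipoic acid is light sensitive.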